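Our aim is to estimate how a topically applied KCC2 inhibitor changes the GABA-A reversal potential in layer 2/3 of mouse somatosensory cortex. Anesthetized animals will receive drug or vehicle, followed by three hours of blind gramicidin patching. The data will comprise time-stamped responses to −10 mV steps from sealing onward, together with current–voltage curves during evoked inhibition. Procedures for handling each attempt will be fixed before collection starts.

The principal decision will be made at the rig, 10 minutes after gigaseal formation. Any patch whose series resistance (Rs) still exceeds 100 MΩ will be logged as failed and replaced, regardless of slow improvement. Measurements will start whenever Rs flattens out beneath that value.

This timing depends on the solution. Gramicidin will therefore be added at 80 μg/mL to internal solution at 37 °C directly before use, vortexed for 40 seconds and sonicated for 20. Under these conditions, successful patches approach 50 MΩ within the window, and laggards are not reported to yield recordings later. Borrowing the 30–60 minute wait from slice work would let three failures consume an additional hour or more.

Rs in MΩ will equal 10 divided by the transient amplitude in nA, averaging the estimates from the observed peak and an exponential fit extrapolated to step onset. Online compensation will remain off, with voltages corrected afterward as Vm = Vcommand − 0.9 × I × Rs.

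Since the deadline derives from a single laboratory's practice, we will review initial Rs curves, failures included. Widespread failure will prompt a new solution. We will allow more time only if successes finish close to the deadline and slow patches followed beyond it prove usable.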